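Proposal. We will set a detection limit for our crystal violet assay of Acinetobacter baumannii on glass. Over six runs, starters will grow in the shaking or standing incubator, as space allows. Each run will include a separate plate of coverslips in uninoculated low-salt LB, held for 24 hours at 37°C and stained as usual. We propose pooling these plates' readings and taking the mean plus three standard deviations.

Review. I paused at the pooling of runs whose cultures are raised differently, since bacteria keep traits from earlier growth even after dilution. Static starters of this species make much more biofilm than shaken ones at a matched OD, so pooling inoculated coverslips would mix two populations.

But that carryover needs cells to carry it, and the plates used for this calculation receive nothing from any starter. Their colour comes from dye retained by glass and broth residue. The choice of incubator for the starters cannot reach them. Pool all six runs and calculate the limit as proposed.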